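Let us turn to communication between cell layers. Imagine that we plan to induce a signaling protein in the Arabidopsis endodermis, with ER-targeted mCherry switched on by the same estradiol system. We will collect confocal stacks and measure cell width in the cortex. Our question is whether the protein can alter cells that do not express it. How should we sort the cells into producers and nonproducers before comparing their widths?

Red fluorescence can appear beyond the cells that show ER labeling. With one inducible ER-mCherry cassette in these roots, neighbors show a weak nuclear and cytoplasmic halo that fades with distance. Call all of them producers, and you could mistake an effect between layers for a local one. Free mCherry moving between cells is the likely explanation, though that is untested.

So draw your boundary with ER-targeted CFP under the same promoter. After 24 hours on 10 μM β-estradiol, CFP is detected only in the source cells while mCherry shows its halo. Pick a line with clear CFP induction, since some turn red without detectable CFP. Image wild type at identical settings, remembering that meristem autofluorescence can hide faint CFP. Then count a cell as a producer only if it has a clear ER network or ring around the nucleus. That includes any cortical cell that qualifies.

The reporters may differ in sensitivity, so describe the other cells as having no detectable expression. Fix those groups from the CFP images, and then compare widths.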